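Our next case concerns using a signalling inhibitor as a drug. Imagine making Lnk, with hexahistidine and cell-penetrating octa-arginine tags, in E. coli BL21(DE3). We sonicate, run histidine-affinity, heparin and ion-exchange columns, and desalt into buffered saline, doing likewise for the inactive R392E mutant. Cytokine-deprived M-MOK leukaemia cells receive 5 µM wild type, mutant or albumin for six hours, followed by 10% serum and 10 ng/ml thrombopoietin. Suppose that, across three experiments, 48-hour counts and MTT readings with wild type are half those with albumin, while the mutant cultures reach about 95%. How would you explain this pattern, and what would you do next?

Let's start with what we measure. MTT reports reducing activity, which could fall through metabolism alone, but our counts also halve, so we really have fewer cells.

Could endotoxin, another bacterial contaminant or the octa-arginine tag be poisoning them? If Lnk itself did nothing, we would expect the mutant, with the same tags, host and three columns, to suppress growth similarly. It costs only about 5%, against 50%. Contamination would have to be far greater in the wild-type preparation. The charge change could shift elution slightly, but that is unlikely to produce such a gap, especially as endotoxin is generally a poor direct killer of cultured leukaemia cells.

R392E disables the SH2 domain's phosphotyrosine binding, so our best explanation is that delivered Lnk inhibits growth through that domain, most likely by restraining thrombopoietin signalling through Mpl and JAK2. Next we would measure phosphorylated JAK2, STAT5 and ERK shortly after stimulation, expecting reductions with wild type only, and confirm comparable uptake and selective JAK2 binding. Cell-cycle and annexin V measurements would separate arrest from death. We would then titrate a fresh preparation, with and without thrombopoietin, and compare normal progenitors to look for a therapeutic window.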